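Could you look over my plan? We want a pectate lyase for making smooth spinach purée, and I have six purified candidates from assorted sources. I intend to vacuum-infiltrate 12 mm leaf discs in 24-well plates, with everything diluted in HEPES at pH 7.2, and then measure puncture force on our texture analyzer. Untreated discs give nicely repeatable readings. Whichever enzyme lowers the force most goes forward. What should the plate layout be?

Change the buffer plan before laying out plates. Pectate lyase optima can lie anywhere from about pH 4 to 9, and an enzyme that softens tissue within hours at its optimum may do almost nothing at 7.2. Your analyzer would record that mismatch as a poor enzyme.

1. Find each optimum. Prepare 50 mM acetate, MES, Tris and glycine spanning pH 3.8 to 10, with overlaps to reveal effects of the buffer itself. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Read at 235 nm in a UV-transparent plate against matching blanks. Dividing the slope per minute by 4.6 and by the path length in centimeters gives µmol of product per mL per minute.
2. Dialyze each candidate into its best buffer, which is the change that matters most. Avoid phosphate because it precipitates calcium. If a protein is unstable, use the closest pH it tolerates. Centrifuge, then remeasure protein and activity.
3. Infiltrate everything at 0.3 mg/mL with equal calcium. Dilute if several candidates reduce the discs to mush.
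4. Pair every enzyme well with a well of its final dialysate, using discs from the same leaf. If dialysate alone damages them, lower its strength or moderate its pH. Add inactivated enzyme, ideally a catalytically dead variant.
5. Puncture separate discs at about five hours and daily for up to seven days, comparing force with the paired control. Note any dry, dead tissue separately.
6. Confirm that poor performers are still active before dropping them, and give the pH beside every rank.

If your purée must stay at one pH, also compare the candidates in purée at that pH. Support for this approach is limited and mostly visual, so keep your HEPES plate as a second arm to measure the difference yourself.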